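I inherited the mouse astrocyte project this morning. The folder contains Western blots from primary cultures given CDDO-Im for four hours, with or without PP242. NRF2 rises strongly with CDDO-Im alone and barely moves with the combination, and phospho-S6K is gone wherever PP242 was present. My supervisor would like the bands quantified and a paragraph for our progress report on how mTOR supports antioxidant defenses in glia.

A quick paragraph would credit mTOR with something I can so far attribute only to PP242. In HEK293T cells, that drug can stop NRF2 induction when Torin1, rapamycin and starvation fail to, probably through another target. Neither NRF2's rapid turnover nor the blank phospho-S6K lanes close the gap. Still, that evidence is slim, reports vary between labs, and astrocytes may really need mTOR. I have to check here.

I'll split the next preparation among vehicle, PP242, Torin1, 50 nM rapamycin, and medium lacking serum and amino acids, all with and without CDDO-Im. Torin1 is the arm I can't drop, since rapamycin leaves much 4E-BP1 phosphorylation intact. I'll start at 250 nM and match it to PP242 on both phospho-S6K and phospho-4E-BP1. Then I'll subtract baseline from stimulated NRF2, both normalized to loading, and test each increment against vehicle's.

Agreement between Torin1 and PP242 would justify genetic follow-up. A block unique to PP242 would probably be off-target. For now, I'll write, "PP242 prevented NRF2 induction, an effect that may be independent of mTOR."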